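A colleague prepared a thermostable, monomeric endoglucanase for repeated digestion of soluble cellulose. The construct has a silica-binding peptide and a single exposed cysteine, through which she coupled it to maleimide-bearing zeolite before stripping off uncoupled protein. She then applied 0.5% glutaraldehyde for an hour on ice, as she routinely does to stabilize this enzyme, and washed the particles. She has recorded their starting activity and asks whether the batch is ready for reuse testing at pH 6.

Her procedure is reasonable, and she can move on to reuse testing.

The combination of a silica-binding peptide, zeolite and an hour on ice does deserve a second look. When that peptide is the sole attachment to an untreated mineral, glutaraldehyde has to knit the enzyme molecules together, because there are no surface amines for it to use. Dilute reagent does this poorly in a brief, cold incubation. Much of the enzyme can remain elutable despite surviving ordinary washes, and something near 10% may be needed.

What decides this case is the cysteine coupling. Each retained molecule was joined to the support by a thioether bond before it met any glutaraldehyde. If the peptide releases, the enzyme remains tethered, so no protein network is required. Repeating the preparation at 10% would supply no missing attachment, and it could lower activity or create aggregates that a bulky cellulose chain enters poorly.

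She should keep 0.5%, run identical digestions with a wash between them, and express each cycle's reducing-sugar yield as a percentage of the first.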